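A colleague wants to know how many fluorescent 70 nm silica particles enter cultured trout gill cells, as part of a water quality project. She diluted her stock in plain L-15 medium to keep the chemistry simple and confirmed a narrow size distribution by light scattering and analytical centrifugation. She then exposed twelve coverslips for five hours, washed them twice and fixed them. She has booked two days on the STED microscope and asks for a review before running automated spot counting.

The weak point is the lack of serum during exposure. Both sizing tests describe particles in liquid, yet silica that passes them can still build up into micrometre-sized agglomerates on cells and cling to glass through washing. Such deposits saturate avalanche photodiodes. Reducing the excitation then loses single particles, and a watershed cannot divide a mass with no internal intensity minima. She could finish both days with nothing countable.

Before using the booking, she should prepare a new pilot.

1. Dilute the aqueous stock freshly into L-15 with 10% fetal bovine serum, starting near 9 × 10¹⁰ particles/mL.
2. Expose for five hours at the cells' normal temperature, wash twice and fix.
3. Image this coverslip beside one of the originals, looking for discrete spots and membranes free of large clumps.
4. Reduce the concentration if clumps persist.

Serum probably helps because adsorbed proteins stabilise the particles and reduce adhesion. That advice rests on a single lung line, so the gill cell images must decide. She should report the new counts as uptake in the presence of serum.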